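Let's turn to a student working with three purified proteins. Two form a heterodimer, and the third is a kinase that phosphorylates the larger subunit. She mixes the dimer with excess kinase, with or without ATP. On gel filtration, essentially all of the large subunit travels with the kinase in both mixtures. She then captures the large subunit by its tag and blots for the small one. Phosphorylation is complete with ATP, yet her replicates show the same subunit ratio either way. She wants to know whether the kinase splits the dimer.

Before accepting a flat result, ask how much of the material on the beads was engaged by the enzyme. In a cell extract, a kinase may occupy less than a hundredth of an abundant complex. The untouched majority then swamps any change, and you would need to capture the kinase and examine the subunit ratio there.

But remember her gel filtration. Practically every large subunit has a kinase on it. The expected fall in signal is the bound fraction multiplied by the proportion that lose their partner, and her bound fraction is close to one. Had half the dimers split, she would have lost about half the band.

So her choice of bait is sound, and switching to the kinase would collect the same complexes. She should analyze the blot in the ordinary way: subtract background, confirm that the signals are in the linear range, divide small subunit by large, and compare across replicates. Her conclusion stands. Under these conditions, and within the precision of her blots, the kinase does not split the dimer.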